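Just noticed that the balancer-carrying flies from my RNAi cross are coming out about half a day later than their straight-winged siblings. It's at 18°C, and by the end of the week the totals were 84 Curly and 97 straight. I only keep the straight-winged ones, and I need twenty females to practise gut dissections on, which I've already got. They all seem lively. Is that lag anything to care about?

No, that lag is nothing to worry about. Balancer-carrying flies often develop a little more slowly than their siblings, and half a day is very little when egg to adult takes about nineteen days at 18°C. Your 84 Curly to 97 straight is also comfortably consistent with a 1:1 ratio.

When sorting, bear in mind that Curly can be less obvious in flies raised at 18°C, so let the wings expand fully before scoring. For the practice dissections, give your twenty females a day or two on freshly yeasted food, since well-fed guts are plumper and easier to handle.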